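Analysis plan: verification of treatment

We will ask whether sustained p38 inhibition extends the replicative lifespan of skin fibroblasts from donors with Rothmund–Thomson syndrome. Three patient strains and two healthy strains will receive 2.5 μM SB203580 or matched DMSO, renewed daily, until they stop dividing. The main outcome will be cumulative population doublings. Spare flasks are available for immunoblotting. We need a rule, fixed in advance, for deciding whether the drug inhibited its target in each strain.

Inhibition will be judged by loss of the upper, activated band on a total MK2 immunoblot. MK2 is a direct substrate of p38, whereas the conventional marker, HSP27 Ser82, also accepts phosphate from kinases outside this pathway. That signal can remain undiminished in treated Rothmund–Thomson cells even as it drops in healthy ones, so using it could make us reject properly inhibited cultures.

1. We will collect a DMSO flask and a drug flask from every strain during early, active growth, since senescence alters p38 activation unpredictably.
2. Each pair will run in adjacent lanes on gels that resolve 45–50 kDa, with a loading control well outside that range. MK2 will take precedence when material is scarce.
3. Cells given 30 μM anisomycin for 45 minutes will mark the position of activated MK2. A phosphatase-treated aliquot will test whether the upper band is phosphorylated protein or an isoform.
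4. A strain will be classed as inhibited if it shows a doublet in DMSO and retains only the lower band in drug. Absence of a DMSO doublet will be classed as inconclusive. A retained upper band will trigger a review of the drug and dosing.
5. We will report band intensity as upper/(upper + lower) for each lane. This fraction will be descriptive, as no cutoff has been validated.
6. Remaining lysate will be probed for phosphorylated and total HSP27. We will use this marker later only in strains where it follows MK2 under daily dosing. If it persists after the MK2 shift is gone, we will infer probable MK2-independent phosphorylation and leave the dose unchanged.
7. Phospho-p38 will play no part in the decision, because the drug blocks catalysis and this signal can even rise.

Support for the disagreement between markers is slim, and its mechanism is unknown. We will neither presume it in every strain nor attribute it to RECQL4 deficiency.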